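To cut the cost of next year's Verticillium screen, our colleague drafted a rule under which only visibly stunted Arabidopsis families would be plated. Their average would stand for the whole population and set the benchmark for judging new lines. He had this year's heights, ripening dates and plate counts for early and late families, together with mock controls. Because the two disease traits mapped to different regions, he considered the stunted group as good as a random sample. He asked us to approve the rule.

The benchmark is sound only if stunted families have typical colonisation, and the map cannot establish that. Traits with different loci can be connected through development time. Slow Arabidopsis families can be both more stunted and less colonised, so his sample could set the benchmark too low and miss heavily colonised families that look healthy.

He can check with existing records. First, he should define D as days to maturity in the mocks, because infection speeds up late families disproportionately. Second, he should calculate H as mean inoculated height divided by mean mock height, which allows for inherited dwarfing. Third, he should take C as the percentage of shoot tips yielding fungus at a matched stage, since invasion begins near flowering.

The fourth step matters most. Multiplying p = r(H,D) by q = r(C,D) gives the association expected from development alone. Two moderately negative values imply something near +0.3. That trend is too loose to classify individual families, but it can shift the average of a group chosen for extreme stunting. Extra plates from that group will not remove the bias.

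Fifth, he should calculate the partial correlation, [r(H,C) − pq] / √[(1 − p²)(1 − q²)], and bootstrap families for its interval. A result near zero would not rescue the rule, because his sampling makes no adjustment for maturity. Nor would it demonstrate cause.

Sixth, he should repeat the check within other seasons, using common reference lines. Stunting ranks can flip, and support for this pattern is limited to a narrow greenhouse setting.

Finally, he should compare each trait's loci with maturity loci, allowing that overlap may mean linkage or pleiotropy. If H maps inconsistently, he can map inoculated height with genetic dwarfs removed, confirming that controls lack those loci.

We would approve plating a random sample drawn across all maturity groups instead.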